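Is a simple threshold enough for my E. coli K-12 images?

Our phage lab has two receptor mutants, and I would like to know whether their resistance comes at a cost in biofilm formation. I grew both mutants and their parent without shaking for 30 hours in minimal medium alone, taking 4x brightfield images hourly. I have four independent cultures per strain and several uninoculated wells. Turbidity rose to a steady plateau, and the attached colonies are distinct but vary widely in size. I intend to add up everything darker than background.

Top answer: That approach suits your experiment. It goes wrong in cultures undergoing substantial phage lysis, where matrix-deficient cells can collect into large aggregates, possibly because of polymers released by dead cells. A threshold counts those as biofilm and can conceal a mutant's defect. In that setting, you would grow a matrix-null strain with phage and exclude the kinds of object it forms.

Although your question concerns phage resistance, your cells grew in medium alone and their turbidity never collapsed. There was no infection to produce those aggregates, so proceed normally.

1. Inspect frames from early, middle, and late times for focus, bubbles, and condensation. Crop away the well walls, using the same region in every well.
2. Correct uneven illumination with the uninoculated wells, and invert the images so that denser colonies have higher values.
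3. Blur lightly and select one threshold for all strains. It should keep faint young colonies while leaving the uninoculated wells essentially empty.
4. Median-filter the mask to remove pixel noise. Overlay it on images you did not use to choose the threshold, and confirm that the outlines follow the colonies.
5. Add up the inverted intensity inside the mask for each well and time. Keep the big colonies, because an upper size limit here could discard real growth and penalize your best biofilm former.
6. Compare the strains at a time chosen in advance, or by area under the curve. Use the four independent cultures as your replicates, since frames from one well are not independent.

Show the turbidity curves beside the biofilm curves, because receptor mutations can slow growth, and a slower strain may build less biofilm for that reason alone. Report each mutant's signal relative to the parent with a confidence interval. That comparison will tell you whether resistance carries a biofilm cost under these conditions.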